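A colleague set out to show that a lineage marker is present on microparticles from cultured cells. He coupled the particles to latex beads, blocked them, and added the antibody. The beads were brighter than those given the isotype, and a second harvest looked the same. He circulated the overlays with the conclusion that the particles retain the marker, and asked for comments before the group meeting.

Overlays like these arise when an antibody recognises its antigen, but also when it sticks to latex or to particles lacking the antigen. The isotype need not share either tendency, and a second harvest would reproduce both.

The essential addition is microparticles from cells shown to lack the marker, preferably of more than one type. He should prepare them alongside his own in serum-free medium, load equal amounts, and use the identical antibody conjugate and concentration.

He should also stain blocked beads carrying no particles, since blocking gives mixed results between laboratories. If these stay fluorescent, he can try staining and washing the particles before attaching them, with an antibody-only sample in parallel. Clean empty beads say nothing about binding to particles, so the marker-negative preparation belongs in either version.

His conclusion stands if test fluorescence minus negative particle fluorescence reliably exceeds the differences among negative preparations. Should both move together, he has detected no specific staining, which does not prove absence. A marginal result calls for immunogold electron microscopy.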